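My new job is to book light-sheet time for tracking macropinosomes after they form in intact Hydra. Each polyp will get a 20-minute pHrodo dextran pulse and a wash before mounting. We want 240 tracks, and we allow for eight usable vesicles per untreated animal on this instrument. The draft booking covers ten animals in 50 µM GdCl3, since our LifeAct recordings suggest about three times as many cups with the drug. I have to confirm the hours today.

The threefold factor comes from LifeAct, but every track must start from a vesicle holding dextran. Those are different stages, and a light sheet does nothing to change that. Cup number is initiation rate times lifetime, whereas vesicle production is initiation rate times the fraction that close. Lingering or failing cups could fill the recordings without giving me more to track.

In intact Hydra, this dose markedly raises cup counts with no detectable rise in filled macropinosomes after a 20-minute pulse. The reason is unresolved, and the evidence is too narrow to exclude a modest change, but I cannot count on tripling. Ten animals would probably give me about 80 tracks.

I will therefore book for 240/8 = 30 animals and count usable vesicles in the first treated batch. Before giving back any hours, I would need a gain in retained dextran vesicles, with treated and control animals pulsed in parallel and imaged over equal areas. That pilot should span at least three independent preparations, with animals analyzed as nested within them.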